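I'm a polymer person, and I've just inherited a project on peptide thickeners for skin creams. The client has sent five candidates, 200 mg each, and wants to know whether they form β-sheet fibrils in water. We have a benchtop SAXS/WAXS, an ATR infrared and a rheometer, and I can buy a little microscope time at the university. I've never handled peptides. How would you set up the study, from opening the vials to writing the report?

I'd screen all five by infrared, follow up with X-ray scattering, and use electron microscopy to confirm fibrils. You need both β-sheet structure and fibrous shape, since gelation alone proves neither. Allow about three weeks and 100 mg of each candidate.

First ask the client for sequences, purity, net peptide content, counterion, and intended concentration and pH. Store the vials dry at −20 °C and warm them to room temperature before opening, because the powders absorb water. Much of the weight can be water and counterion, often trifluoroacetate.

Make 0.5 mL each at 0.5, 1 and 2% w/v. Dissolve in pure water, sonicating briefly if needed, then adjust slowly to the product pH, typically 5 to 5.5. Stubborn peptides usually dissolve at a pH where they carry more charge. Keep salt and mixing consistent, and check by vial inversion after one day and one week.

Run ATR on wet samples, using 128 scans at 4 cm⁻¹ resolution and subtracting the solvent. A strong band at 1615 to 1635 cm⁻¹ indicates β-sheet. Water absorbs here, so prepare these samples in D₂O. Trifluoroacetate gives a misleading band near 1673 cm⁻¹, removable by freeze-drying two or three times from 10 mM HCl.

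Measure the 2% samples in 1.5 mm capillaries for an hour or two, with matched blanks. Look for the 4.7 Å strand spacing in WAXS and a low-q slope near −1 for rods or −2 for ribbons. Some β-sheet fibrils pack in a way that gives no 4.7 Å peak, sometimes showing one near 6 Å instead, so if it's missing, let infrared and microscopy on matching samples decide. If WAXS shows nothing, try a centrifuged pellet or dried film, remembering that drying can create sheets. Book negative-stain TEM on samples freshly diluted to 0.01 to 0.1%.

For the promising candidates, run strain and frequency sweeps, a flow curve and a recovery test, using a small plate and solvent trap. Repeat key results on fresh preparations.

Report each candidate's conditions, evidence and verdict: β-sheet fibrils, other aggregates, or no assembly detected. Recommend testing the winners in the cream base, since surfactants can change assembly.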